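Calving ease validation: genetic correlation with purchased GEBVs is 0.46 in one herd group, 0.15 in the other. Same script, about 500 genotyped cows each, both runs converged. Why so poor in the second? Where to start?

It may well be sampling noise. With 500 cows and a trait this weakly heritable, each correlation could easily have an SE of 0.2. Start there: the 0.31 gap is convincing only if it exceeds about twice the square root of the summed squared SEs.

If it does, check these in order:

- Tabulate scores by herd, since few difficult calvings or default "unassisted" entries leave little signal. Try first calvings only.
- Compare breed mix and links to the vendor's training population, as distant animals predict worse.
- Check parentage and imputation quality. If the script fixes the GEBV residual variance near zero, such errors count as genetic and can distort the correlation. Free it, along with the residual covariance if cows have both observations.

Otherwise, pool the groups with herd-year-season fitted and report one estimate. Either way, make sure you're using maternal GEBVs for the cows' own calvings.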